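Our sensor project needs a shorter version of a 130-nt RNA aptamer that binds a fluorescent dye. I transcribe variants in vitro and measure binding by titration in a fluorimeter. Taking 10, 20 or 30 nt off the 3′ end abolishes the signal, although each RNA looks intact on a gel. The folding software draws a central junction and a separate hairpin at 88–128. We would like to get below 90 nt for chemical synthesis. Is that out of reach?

It may still be possible, because you have not yet tested an RNA that lacks the entire hairpin. All three variants retain a piece of it, and a strand deprived of its partner may pair with the binding region instead. A shorter RNA can then work where longer ones fail.

Transcribe variants ending at 87, 82 and 77, plus one that removes the next complete domain. Fold and assay them under identical conditions, alongside the parent and a nonbinding RNA. At a fixed, subsaturating concentration, calculate (variant − nonbinder)/(parent − nonbinder), and judge activity against the variation in those controls.

Let the shortest reproducible binder define the 3′ end, whatever happened at intermediate lengths. Keep trimming until deeper cuts, including whole-domain removal, stay dark. Then treat the 5′ end the same way, combine the trims and run a full titration. Retest inside the sensor, where flanking sequence may be needed.

Interference by the leftover strand is only a hypothesis, and I cannot give you odds of recovery. If binding never returns, keep the original 3′ end.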